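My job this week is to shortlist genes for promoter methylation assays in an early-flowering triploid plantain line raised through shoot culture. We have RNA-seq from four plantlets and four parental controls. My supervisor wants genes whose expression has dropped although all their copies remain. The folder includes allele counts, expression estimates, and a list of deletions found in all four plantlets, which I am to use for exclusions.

That exclusion list could leave deleted genes on my shortlist. Cultured plantlets can be chimeric or carry different deletions, so one intact plantlet can veto even the line's commonest loss. I will compare each plantlet separately with the parent's heterozygous sites and flag complete or partial allele loss across neighboring genes, even in a single sample. Genomic sequencing and digital PCR can then distinguish deletion from silencing. Before choosing promoters, I will genotype those regions in dozens of plants and several organs, with parental controls, because four samples cannot establish prevalence.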